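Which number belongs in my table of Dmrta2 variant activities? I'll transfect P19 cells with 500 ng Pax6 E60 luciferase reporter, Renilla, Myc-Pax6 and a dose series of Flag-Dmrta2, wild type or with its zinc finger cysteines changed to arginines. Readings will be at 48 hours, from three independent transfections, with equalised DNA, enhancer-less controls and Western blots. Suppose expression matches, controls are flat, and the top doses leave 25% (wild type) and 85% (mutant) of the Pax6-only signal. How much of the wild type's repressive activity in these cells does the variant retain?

Repressive activity is the signal removed relative to Pax6 alone. The wild type removes 75 percentage points and the variant removes 15, so their ratio is 15/75, or 0.20.

The substitutions could impair nuclear entry as well as DNA binding, and matching Western blots would not reveal that. However, even complete mislocalisation would change only the explanation. A protein that fails to reach the nucleus has still lost repressive activity in these cells. Immunostaining would be needed only to support a claim about the mechanism.

Saturation could also affect the comparison. If the wild type has plateaued at the top dose, the ratio could flatter the variant's potency. The dose series will show whether that happens, and the figure remains valid as a comparison at a stated, matched dose. Equal expression and flat enhancer-less controls leave little reason to suspect differences in abundance or general suppression of the reporter.

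The table should list about 20% of wild-type repressive activity retained at the top dose, with a footnote defining this as 15% versus 75% repression of the Pax6-only signal.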